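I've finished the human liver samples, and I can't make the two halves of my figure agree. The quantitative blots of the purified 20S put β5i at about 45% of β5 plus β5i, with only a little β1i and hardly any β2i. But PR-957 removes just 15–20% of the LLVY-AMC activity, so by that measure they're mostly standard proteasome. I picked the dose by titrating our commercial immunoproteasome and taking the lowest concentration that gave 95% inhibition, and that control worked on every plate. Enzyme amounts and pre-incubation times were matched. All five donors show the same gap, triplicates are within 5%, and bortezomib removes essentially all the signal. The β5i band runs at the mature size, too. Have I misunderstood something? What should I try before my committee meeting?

Your dose is probably too low for these particles. Plenty of β5i with little β1i and almost no β2i suggests single intermediate proteasomes (β1, β2 and β5i), which are common in human liver. These can need more PR-957 than full immunoproteasome, so a dose that only just blocks your control leaves some β5i active, and that remainder looks like standard proteasome. How large the shift is in liver is uncertain, so measure it.

Alternatively, β5i may be fully blocked but contribute less than 45% of the LLVY cleavage, since turnover differs between sites and other subunits can contribute. The blot percentage could also be off, unless each antibody was calibrated against known amounts of its subunit within the linear range.

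Before the meeting, titrate PR-957 from about 1 nM to 10 µM on one or two donors, alongside human immunoproteasome, standard 20S and, if available, single intermediate 20S from cells overexpressing β5i. Read both LLVY-AMC and the β5i-preferring substrate Ac-ANW-AMC, with identical activation conditions, because SDS can change the subtypes' relative activities. If substantial ANW activity survives your current dose and disappears with more drug or a longer pre-incubation, you were underdosing. Choose a dose that fully blocks the single intermediate while sparing standard 20S. Try 1 µM for 30 minutes at 37°C, but let your curves decide. Without that reference, use the highest dose that spares standard 20S and report a lower bound. If ANW activity is already gone, β5i is blocked and your 15 to 20% is about its real share of LLVY cleavage. In that case, recheck the blots against dilution series of both purified standards.

If the curves overlap too much to interpret, label the remaining active sites with a fluorescent activity-based probe, using a gel that resolves β5 from β5i, or immunodeplete β5i and see whether the resistant activity falls. Targeted mass spectrometry is the fallback for abundance.

For the committee, label the panels "β5i abundance" and "PR-957-sensitive activity", and present intermediate proteasomes as your working interpretation. I wouldn't call the samples mostly standard, since the resistant activity could come from both standard and incompletely inhibited intermediate proteasomes.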